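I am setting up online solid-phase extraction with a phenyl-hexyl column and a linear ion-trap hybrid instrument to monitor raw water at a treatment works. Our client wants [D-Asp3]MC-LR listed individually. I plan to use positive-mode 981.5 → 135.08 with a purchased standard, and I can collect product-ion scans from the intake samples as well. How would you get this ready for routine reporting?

Compare scans of real intake samples with your standard first. Isomers lacking an Adda backbone methyl share your transition, so any that coelute count as analyte. They overlap it on polar-embedded C18, but overlap on phenyl-hexyl and usual levels in water are unknown. Look for 553.3, 361.2 and 585.3 rising together under the peak beyond the standard's signals. If they do, try 539.3 as quantifier, checking with a standard that [Dha7]MC-LR, which also produces it, elutes separately. For those samples, give the client summed isomers until you have validated a selective transition.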